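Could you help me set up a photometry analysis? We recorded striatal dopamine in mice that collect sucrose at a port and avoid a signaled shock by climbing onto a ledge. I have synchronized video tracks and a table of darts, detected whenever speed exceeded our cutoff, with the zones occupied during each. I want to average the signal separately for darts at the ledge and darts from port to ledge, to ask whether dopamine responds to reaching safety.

A speed cutoff often captures only the fastest fragment of a movement. A mouse can leave the port slowly and cross the cutoff just before the ledge, so your two averages could both contain arrivals. Sort the events again before averaging.

1. Merge fragments under about 0.8 s apart, keeping these bouts for counts and kinematics.
2. Extract positions from 1 s before onset to 1 s after offset.
3. Label each bout and its extended track as ledge, port, both or neither.
4. Define a trip to safety as port followed by ledge on the extended track, since “both” includes departures. Reserve the ledge category for tracks that touch the ledge but never the port, and check whether those began on it.
5. Average dopamine under both labelings and report both, flagging windows that overlap shocks or other darts.

One second is a starting value with limited evidence behind it. Check on video that it captures whole movements, and see whether your dopamine contrast survives margins of 0.5 and 2 s.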